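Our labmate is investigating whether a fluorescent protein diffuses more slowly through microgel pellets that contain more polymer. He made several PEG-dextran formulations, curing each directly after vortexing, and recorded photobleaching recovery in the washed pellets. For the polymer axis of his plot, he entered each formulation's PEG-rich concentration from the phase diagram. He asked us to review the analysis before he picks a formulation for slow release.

Reading polymer content from tie-line endpoints is customary, but it assumes equilibrium and could scramble his axis, hiding or reversing a diffusion trend. With immediate curing, pellet content rises roughly linearly with overall PEG, probably because vortexing partly merges the phases. He should measure swollen, equally packed pellets by thermogravimetry, dividing mass lost at about 350–425 °C by wet mass, and replot diffusion against that. Fitting those fractions against overall PEG, with an intercept, will both test this thinly supported relationship and let him interpolate a recipe for his release work.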